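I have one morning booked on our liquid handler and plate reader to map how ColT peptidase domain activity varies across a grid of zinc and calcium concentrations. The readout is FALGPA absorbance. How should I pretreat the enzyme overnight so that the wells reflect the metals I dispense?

Most people would reach for 1,10-phenanthroline, but that can flatten your grid, because this domain then regains nothing from zinc, calcium or their mixture. Use 10 mM EDTA overnight at 4 °C and desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2. Include 10 µM ZnCl₂ plus 10 mM CaCl₂, since rescue takes both, and normalize to identically supplemented mock enzyme. Wells without added metal will still turn over, so design for a roughly fourfold window. Not every lab sees the same behavior, so test the grid's four corners beforehand.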